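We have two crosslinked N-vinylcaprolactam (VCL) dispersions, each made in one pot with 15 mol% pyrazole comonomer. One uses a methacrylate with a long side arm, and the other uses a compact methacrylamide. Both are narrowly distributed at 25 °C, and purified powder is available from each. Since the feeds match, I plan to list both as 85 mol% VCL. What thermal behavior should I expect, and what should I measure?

Listing both at 85 mol% could credit one sample with VCL it hardly contains. The long-spacer methacrylate should match its feed and give responsive particles. The compact methacrylamide reacts quickly and can exclude VCL, giving equally uniform particles of nearly pure comonomer that stay the same size when heated. Excessive hydrophobicity near the backbone is the suspected cause, although this is unproven.

Assay both powders by proton NMR in deuterated chloroform, using m grams of polymer and s moles of benzyl benzoate. Select a pyrazole resonance above 6 ppm that misses the standard's peaks. Divide each integral by its proton count to obtain P for pyrazole and S for standard. Comonomer moles are n = sP/S. With comonomer molar mass M and crosslinker disregarded, VCL moles are v = (m − nM)/139.2. Your table should give 100v/(n + v).

Then compare sizes at 20 and 50 °C, checking recovery on cooling. If the methacrylamide product lacks VCL, repeat it with the comonomer introduced roughly three minutes after initiation. Measure again, because that head start removes only part of the excess.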